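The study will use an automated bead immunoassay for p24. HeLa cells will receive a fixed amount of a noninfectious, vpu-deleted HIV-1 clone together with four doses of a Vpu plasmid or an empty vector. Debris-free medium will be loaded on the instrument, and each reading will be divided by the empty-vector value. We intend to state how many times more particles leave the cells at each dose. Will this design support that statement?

As drafted, the design supports a dose curve for supernatant antigen only. Antibodies on beads detect free p24 as well as p24 from particles, just as an ELISA does. For transfected HeLa cells with and without Vpu, ELISA differences are about 5–8-fold in clarified medium and can be about 20-fold in pellets. Restriction may leave a smaller share of the antigen pelletable, although unequal transfection or poor recovery of small pellets could also account for the gap. Laboratories do not all obtain the same result, so the plan will include a direct check at every dose.

1. Medium will be cleared at 800 g for 8 minutes, and a portion kept as input.
2. Equal volumes will be centrifuged at 23,000 g for three hours, with both the pellet and the liquid above it retained.
3. All three samples will be brought into matched buffer and read in one run. Concentrations will be converted to amounts for the same starting volume.
4. Pellet and remaining liquid must together account for the input. If they do not, recovery or assay interference will be corrected before analysis continues. The empty-vector sample needs particular care, because it is the denominator of every ratio.
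5. The pelletable fraction, f, will be calculated as pellet p24 divided by input p24.
6. At each dose, pellet ratio = medium ratio × f(dose) / f(empty vector).
7. Cell-associated p24 will be measured and added to released p24 to compare production, as uneven transfection would move both curves.

If f is steady across conditions, the medium curve will match the pellet curve. A lower f in the empty-vector control means that the medium understates the pellet effect, and a higher f means that it overstates it. We will base particle statements on these measurements, and show both curves with recovery wherever they diverge.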